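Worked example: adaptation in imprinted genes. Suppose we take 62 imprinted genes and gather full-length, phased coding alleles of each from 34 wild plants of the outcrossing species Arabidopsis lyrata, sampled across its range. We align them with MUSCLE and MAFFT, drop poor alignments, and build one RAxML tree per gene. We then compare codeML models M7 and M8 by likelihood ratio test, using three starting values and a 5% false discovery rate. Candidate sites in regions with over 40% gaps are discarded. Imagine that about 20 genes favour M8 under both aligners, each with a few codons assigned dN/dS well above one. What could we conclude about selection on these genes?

CodeML assumes that every codon in a gene shares one tree, and it treats differences as substitutions along that tree. Alleles from an outcrossing species have recombined, so different stretches have different genealogies. When they are forced onto one tree, a variant that arose once and moved between haplotypes appears to have arisen repeatedly. At nonsynonymous sites, this mimics recurrent amino acid replacement, which M8 accommodates with a class of codons having dN/dS above one. Segregating, mildly deleterious variants further weaken the link between dN/dS and adaptation.

We therefore cannot conclude that these 20 genes are under positive selection. Recombination could produce many or all of the hits. Using two aligners, filtering gaps and varying the starting values leaves the single-tree assumption intact, and false discovery control cannot repair invalid p-values.

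To test for adaptation, add an outgroup and compare polymorphism with divergence using McDonald-Kreitman tests, allowing for low-frequency deleterious variants. Then compare the imprinted genes with matched non-imprinted genes to ask whether they are unusual.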